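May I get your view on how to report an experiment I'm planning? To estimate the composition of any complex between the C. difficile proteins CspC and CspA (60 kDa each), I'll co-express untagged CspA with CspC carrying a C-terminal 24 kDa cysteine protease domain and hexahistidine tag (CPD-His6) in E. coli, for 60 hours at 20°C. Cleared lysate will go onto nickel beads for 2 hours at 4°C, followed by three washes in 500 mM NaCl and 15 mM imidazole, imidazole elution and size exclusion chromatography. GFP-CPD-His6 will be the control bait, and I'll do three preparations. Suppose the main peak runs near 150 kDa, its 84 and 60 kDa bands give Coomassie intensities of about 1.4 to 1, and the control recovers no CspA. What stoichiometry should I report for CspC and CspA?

Coomassie staining roughly follows protein mass, so I'd divide each intensity by its band's molecular weight. Here 1.4/84 equals 1/60, giving equimolar amounts. One copy of each totals 144 kDa, which fits your peak, whereas two of each would be 288 kDa.

Could the protease domain be holding CspA there? Your GFP bait carries the same domain and recovers none, while the CspC complex survives high-salt washes and gel filtration, so the tag is an implausible explanation.

I'd report a 1:1 CspC–CspA heterodimer, with an apparent mass near 150 kDa including the 24 kDa tag, and give the band ratios from all three preparations.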